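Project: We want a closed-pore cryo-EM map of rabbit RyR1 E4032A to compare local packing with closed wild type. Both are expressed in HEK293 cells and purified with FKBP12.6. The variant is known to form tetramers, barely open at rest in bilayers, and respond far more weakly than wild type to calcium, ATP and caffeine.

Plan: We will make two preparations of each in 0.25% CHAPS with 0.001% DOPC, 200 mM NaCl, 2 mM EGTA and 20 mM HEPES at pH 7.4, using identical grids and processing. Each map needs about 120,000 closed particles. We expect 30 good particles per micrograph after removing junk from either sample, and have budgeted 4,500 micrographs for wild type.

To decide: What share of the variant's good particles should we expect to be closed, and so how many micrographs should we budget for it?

With 2 mM EGTA and no added calcium, ATP or caffeine, our buffer leaves RyR1 with essentially nothing to open it. Free calcium should be far below the activating range, and FKBP12.6 further favours the closed state. We should therefore expect wild type itself to be almost entirely closed, which leaves the variant very little room to be more so.

That is why its weak response to activators should not tempt us to collect less. The difference could matter a great deal on grids made under activating conditions, but we are making none. We also have no good reason to expect a shift the other way. A weak response could in principle mean that a channel is already stuck open, but this one barely opens at rest in bilayers. It could also reflect failed assembly, but the variant forms tetramers, and our estimate of 30 good particles per micrograph already excludes junk from both samples.

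Detergent is not a bilayer, so the functional measurements cannot give us an exact fraction on the grid. Still, both proteins see the same CHAPS and lipid, and nothing we know suggests that these would selectively open the variant. The mutation may alter local packing, which is what we want to see, but a particle with altered packing around a shut pore still counts as closed.

At 30 good particles per micrograph, 120,000 particles would take 4,000 micrographs if every one were closed. Collecting 4,500 gives us 135,000, so we reach the target as long as about 89% are closed. At 95%, for example, we would have about 128,000. That is a modest but reasonable margin, and it is the same one we have accepted for wild type.

We can be fairly confident that nearly all of the variant's good particles will be closed, probably 95% or more. We should budget 4,500 micrographs for it across the two preparations, just as for wild type.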